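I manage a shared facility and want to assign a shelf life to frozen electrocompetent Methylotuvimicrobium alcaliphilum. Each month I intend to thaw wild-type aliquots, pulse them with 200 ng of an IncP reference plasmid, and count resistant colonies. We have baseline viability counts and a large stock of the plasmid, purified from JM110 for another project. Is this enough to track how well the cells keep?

Replace the reference DNA first. JM110 supplies neither Dam nor Dcm methylation, and although that suits many recipients, it can leave perfectly good M. alcaliphilum cells with no transformants. You could end up discarding sound batches, with no baseline from which to measure decline.

Make one large lot in a Dam⁺ Dcm⁺ strain such as TOP10 and aliquot it for the whole series. BL21 is a poor substitute because it lacks Dcm. Support for this preference is limited, so check both lots on fresh cells.

At each time point, run about three pulses and a no-DNA control, keeping buffer, voltage and recovery constant. Divide colonies by 0.2 micrograms and by the fraction plated, verify some by PCR, and report efficiency relative to baseline.

If even fresh cells perform poorly, their native plasmid may be hindering the IncP vector, an obstacle that also affects conjugation. A cured strain might help, though this is inferred for electroporation.

For any other methanotroph you stock, choose the standard afresh by comparing equal amounts of plasmid carrying both marks, Dam only and neither, plus recipient-derived plasmid if available.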